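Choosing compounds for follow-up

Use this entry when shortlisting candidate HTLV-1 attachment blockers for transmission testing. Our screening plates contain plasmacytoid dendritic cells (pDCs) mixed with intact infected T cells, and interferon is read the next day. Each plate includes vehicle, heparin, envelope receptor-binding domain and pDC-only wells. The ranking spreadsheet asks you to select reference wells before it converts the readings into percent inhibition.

A ranking that sets heparin to 100% inhibition could come out backward. Heparin can raise interferon here, probably by bridging pDCs to the matrix that shields the virions.

1. Calculate 100 × (1 − treated/vehicle) within donors after subtracting pDC-only background, so increases remain visible.
2. Confirm inhibition with the receptor-binding domain, which works in co-culture.
3. Titrate heparin and hits, checking conjugates at 4–5 hours and TLR7 agonist responses, because evidence for adhesion is slim.
4. Test transmission before discarding candidates, since interferon need not track it.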